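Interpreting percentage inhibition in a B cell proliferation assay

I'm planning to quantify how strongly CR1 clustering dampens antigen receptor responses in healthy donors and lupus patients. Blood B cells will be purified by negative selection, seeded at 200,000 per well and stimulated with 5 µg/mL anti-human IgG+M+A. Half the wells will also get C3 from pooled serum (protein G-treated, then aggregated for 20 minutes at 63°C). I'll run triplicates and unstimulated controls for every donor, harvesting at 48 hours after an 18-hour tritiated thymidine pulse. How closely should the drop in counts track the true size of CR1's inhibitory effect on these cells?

Your signal starts with the ligand reaching CR1. Heat-aggregated C3 behaves as a multivalent C3b-like ligand, so being artificial doesn't disqualify it. The main contaminant concern is aggregated IgG engaging inhibitory FcγRIIb, which your protein G step addresses. IgM and IgA can escape that step and soak up your stimulating antibody, but substantial neutralisation would take roughly microgram-per-millilitre amounts. That is unlikely with well-purified C3 and easy to check on your batch.

Next, the thymidine enters cells, is phosphorylated and becomes DNA, which stays on the filter while free label washes away. Could control wells exhaust it and compress the difference? A typical 1 µCi dose is 2.2 million disintegrations per minute, and these cultures should incorporate at most a few percent, so that is unlikely. Your pulse does cover only hours 30 to 48, around the first S phase, so delayed entry will count as inhibition just as blocked entry does.

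I would expect the drop to track CR1's inhibition of early DNA synthesis reasonably closely, although it needn't equal the reduction in eventual cell number. Subtract each donor's unstimulated counts, then calculate 100 × (1 − net counts with C3 / net counts without). Report absolute counts too, since percentages become unstable if a lupus sample barely responds.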